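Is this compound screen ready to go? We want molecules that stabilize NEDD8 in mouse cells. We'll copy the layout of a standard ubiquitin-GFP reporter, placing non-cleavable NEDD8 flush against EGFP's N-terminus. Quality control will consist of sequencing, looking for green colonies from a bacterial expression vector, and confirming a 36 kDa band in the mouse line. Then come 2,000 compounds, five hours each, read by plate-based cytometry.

You are giving a fluorescent protein a new, tightly attached partner, and none of your checks measures its brightness in the screening host. Whether a tag tolerates close company can depend on both the partner and the cell, probably because these affect folding or maturation. A full-length product may therefore emit very little.

All your checks could pass in just that situation. Ubiquitin-GFP fluoresces, the NEDD8 version is bright in E. coli, and dark protein blots perfectly well. Compounds that really stabilized the reporter would still be scored as inactive.

Hold the screen, because non-cleavable NEDD8 placed directly before EGFP is nearly nonfluorescent in mammalian cells. Separate them with an eight-residue spacer, which can rescue the signal while retaining fast degradation. It need not be lysine-free.

Next, treat your line with the ubiquitin E1 inhibitor MLN7243 at 10 µM for two to three hours. From matched samples, calculate treated minus untreated mean fluorescence, divided by treated minus untreated band intensity, staying in the blot's linear range. Run an established destabilized GFP alongside, and redesign the spacer if yours falls severalfold short. Start screening when brightness is comparable and a cycloheximide chase shows that the fusion is still short-lived.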